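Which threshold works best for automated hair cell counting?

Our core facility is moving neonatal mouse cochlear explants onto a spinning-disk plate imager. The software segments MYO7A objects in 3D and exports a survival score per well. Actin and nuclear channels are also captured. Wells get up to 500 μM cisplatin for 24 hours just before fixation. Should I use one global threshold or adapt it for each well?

Segmenting on MYO7A is standard, but either threshold will miss intact cells in your highest-dose wells. There the signal can sink almost to background, likely because translation is inhibited, and the software will report false deaths.

Detect bundles or cuticular plates in the phalloidin actin channel instead. Accept each one that sits over an intact nucleus in the hair cell layer, and export MYO7A only as an intensity.

Validate by eye, as the evidence is slim, and include wells switched to drug-free medium for 24 hours. Their signal should largely return while actin-based counts stay level.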